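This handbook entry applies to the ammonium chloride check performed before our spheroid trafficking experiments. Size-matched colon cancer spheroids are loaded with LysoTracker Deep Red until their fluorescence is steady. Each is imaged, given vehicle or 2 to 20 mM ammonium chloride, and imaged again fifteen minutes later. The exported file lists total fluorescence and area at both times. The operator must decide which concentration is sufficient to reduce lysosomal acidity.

Read a loss of fluorescence in the usual way, as reduced acidity. After days of drug treatment, total Deep Red in spheroids generally follows the amount of viable tissue, and a decline can simply mean less growth or more killing. Here, the same spheroid is measured fifteen minutes apart. No meaningful growth difference can develop in that interval, and such brief exposure is normally well tolerated.

1. **Keep the dye concentration constant.** Include dye in all additions, because dilution would itself draw signal out of the cells.
2. **Match the medium's pH and temperature across wells.** Entry of the weak base depends on external pH, so drift changes the effective dose.
3. **Use identical settings for both images.** Keep illumination low and avoid saturated pixels, since bleaching exaggerates a decline and saturation hides one.
4. **Stagger additions to match the imaging order.** Every spheroid then receives the same exposure.
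5. **Inspect each image pair.** Exclude spheroids that moved out of focus or were damaged by pipetting, because their signals are no longer comparable.
6. **Subtract background and calculate R = fluorescence after / fluorescence before.** Each spheroid serves as its own reference for size and loading.
7. **Calculate percentage loss as 100 × (1 − R / mean vehicle R).** The vehicle term corrects for handling and bleaching.
8. **Plot loss against concentration using replicate spheroids.** Choose the lowest concentration that gives nearly the maximum loss, since extra base adds unwanted effects. If there is no plateau, report that the maximum was not reached.
9. **Confirm recovery when using a new line.** Return spare treated spheroids to ordinary medium containing dye. Fluorescence should return as their lysosomes reacidify.

Report the outcome as reduced acid-dependent dye retention in the stained layers. Do not convert it to a pH value, which requires a calibrated probe.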